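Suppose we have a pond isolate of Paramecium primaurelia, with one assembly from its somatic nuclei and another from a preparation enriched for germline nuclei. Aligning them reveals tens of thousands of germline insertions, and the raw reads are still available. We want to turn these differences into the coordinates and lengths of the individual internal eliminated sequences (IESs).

Each precise excision removes the DNA between two TAs and leaves one TA behind. Take two IESs of lengths a and b, each counting one TA, with s retained bases between their inner TAs. The germline has four boundary TAs. The soma keeps two, with the spacer between them, so the net insertion measures a + b.

When s is tiny, the aligner cannot anchor there and reports one gap. The natural test, cutting between the outermost TAs, removes a + b + s + 2 bases. That is s + 2 too many, so both elements generally get rejected.

Reversing the argument gives the remedy. Collect rejected insertions, and reassemble sites marked only by excess read-alignment ends. At each somatic junction, seek two TAs separated by anything from one base up to the spacing your aligner reliably resolves. Find that same motif within the germline segment and split there. Require two TA-bounded parts, each at least about 26 bp, whose lengths total the net insertion and whose removal reproduces the soma exactly.

The derivation supplies no error rate, and AT-rich DNA invites chance matches. Flag ambiguous splits and check reads across the spacer and outer junctions.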